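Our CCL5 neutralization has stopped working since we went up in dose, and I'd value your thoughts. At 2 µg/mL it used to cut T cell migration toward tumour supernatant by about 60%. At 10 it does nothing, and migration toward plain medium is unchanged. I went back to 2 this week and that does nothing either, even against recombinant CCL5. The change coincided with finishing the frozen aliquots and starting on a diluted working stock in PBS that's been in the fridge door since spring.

Your working stock has most likely lost activity. The higher dose is probably a coincidence, since 2 µg/mL now fails too, even against recombinant CCL5. I'd consider these causes, in order:

1. The antibody has deteriorated in storage. Dilute IgG without carrier sticks to plastic, and months in a fridge door invite aggregation or contamination. Discard it after testing and start a fresh vial.
2. The stock was made incorrectly or came from a weaker lot. Check the dilution arithmetic and lot numbers against the old aliquots.
3. There is more CCL5 to neutralize than before. This is only worth pursuing if the recombinant or supernatant batch also changed, in which case recheck the dilution or measure it by ELISA.

To settle it, compare fresh antibody with the fridge stock at 0.4, 2 and 10 µg/mL against a submaximal dose of recombinant CCL5. Preincubate antibody and chemokine for 30 minutes, and include isotype and plain medium controls. If only the fresh one blocks, return to 2 µg/mL and repeat the affected experiments. If neither does, titrate fresh CCL5 and try another neutralizing clone.

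From now on, freeze single-use aliquots at the supplier's recommended concentration, typically 0.5 mg/mL or more, and dilute on the day.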